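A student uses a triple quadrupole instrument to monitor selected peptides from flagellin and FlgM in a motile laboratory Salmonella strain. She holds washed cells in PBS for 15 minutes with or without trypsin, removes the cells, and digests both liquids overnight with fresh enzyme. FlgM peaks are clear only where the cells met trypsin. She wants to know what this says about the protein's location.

**Does this place FlgM on the surface?**
No. FlgM is soluble and exported. Trypsin can change its release or recovery, so secretion need not contribute equally to both tubes.

**Shouldn't overnight digestion have revealed it in the control?**
Digestion acts only on protein that reached the collected liquid. Little may have been released, or intact protein may have been lost during handling. The cause is unresolved.

**How should she report it?**
She should classify targets as surface-anchored, secreted or cytoplasmic before comparing peaks, then describe FlgM as secreted, with protease-dependent recovery.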